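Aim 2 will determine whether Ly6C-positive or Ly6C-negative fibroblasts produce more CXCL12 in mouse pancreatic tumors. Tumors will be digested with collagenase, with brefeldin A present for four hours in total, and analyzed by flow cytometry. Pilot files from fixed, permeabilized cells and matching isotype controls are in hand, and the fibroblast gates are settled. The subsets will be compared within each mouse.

Every digest will be divided for two matched CXCL12 stains, one on cold, intact cells (surface) and one after permeabilization (total). Total staining alone can make cells that capture chemokine resemble producers, since brefeldin A does not strip bound ligand and isotypes do not detect it. The endpoint will be total minus surface, using each subset's background-corrected medians, and will be treated as approximate because fixation alters staining. Both subsets will also be sorted for Cxcl12 qPCR. Producer status will require agreement between internal protein and transcript.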